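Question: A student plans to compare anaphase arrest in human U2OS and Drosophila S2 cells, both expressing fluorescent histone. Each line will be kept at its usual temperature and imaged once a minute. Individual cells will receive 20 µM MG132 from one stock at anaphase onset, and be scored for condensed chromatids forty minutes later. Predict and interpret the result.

Model answer: Two unlike systems are being given the same time to respond. Such a test measures speed as well as capacity, so it understates what the slower can do. For example, some Toxoplasma mutants survive a drug yet make no visible patches in host cells by the standard day, and are counted as killed.

Here the real deadline is the loss of the remaining cyclin B, shortly after onset. U2OS cells will meet it and arrest. S2 cells will exit, inviting the false conclusion that their exit needs no proteasome. Their lag is probably due to slow uptake, though that is untested.

Scoring later cannot help once a cell has exited, so each line needs its own lead time. The student should keep onset dosing for U2OS. For S2, she should mark many metaphase cells, add 20 µM MG132 and image them all for about two hours. She should score those entering anaphase roughly 30–60 minutes after addition, confirming this tentative window against untreated cells.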